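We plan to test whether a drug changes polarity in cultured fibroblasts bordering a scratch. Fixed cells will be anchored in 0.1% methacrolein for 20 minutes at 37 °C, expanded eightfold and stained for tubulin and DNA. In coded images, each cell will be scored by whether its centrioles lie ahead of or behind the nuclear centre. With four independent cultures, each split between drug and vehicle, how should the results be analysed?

Observer bias is the usual concern with visual scoring, but the images are coded.

Less obviously, one preparative step runs beyond its optimum, where additional input reduces the desired output. Motor-driven actin filaments show the pattern, forming fewer rings when loaded too densely. Methacrolein anchoring is best at 7–10 minutes, and 20 minutes leaves expanded centrioles about 15% smaller, probably through overfixation. That may well happen here.

To mislead, however, the shortfall must enter the measurement, as it does when a diameter is divided by the gel factor. This score records only which side of the nucleus a centriole occupies, and a slightly narrower centriole remains on the same side.

Keep the protocol and analyse as usual. Calculate the fraction of forward-facing cells in each sample, compare drug with vehicle within each culture, and report the mean paired difference and its confidence interval, with the four cultures as replicates.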